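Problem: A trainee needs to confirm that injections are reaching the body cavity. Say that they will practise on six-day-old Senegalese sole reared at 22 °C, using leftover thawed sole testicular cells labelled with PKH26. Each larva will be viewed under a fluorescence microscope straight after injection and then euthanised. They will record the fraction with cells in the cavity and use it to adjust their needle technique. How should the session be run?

The detail that matters is that each larva is scored straight after injection and goes no further. Host age becomes a concern when sole are reared on to see whether they incorporate thawed cells. For that purpose, injection belongs at the onset of metamorphosis, about day 10 and 5.2 mm at 22 °C, which leaves around a quarter labelled at three weeks, more than double the day-6 rate. This session measures only where the needle puts the suspension, so six-day-old larvae will serve.

Run it as follows.

1. Pass the labelled suspension through an 80 µm filter to remove clumps, and mix it gently before loading.
2. Fit a needle with an opening of 40–60 µm. Set the injector to deliver about 13 nL, measuring a droplet in oil to calibrate it.
3. Anaesthetise a few larvae at a time for one minute in 75 mg/L MS-222 in seawater.
4. Lay a larva on its side on a moist support and inject intraperitoneally, keeping the angle shallow to avoid the gut.
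5. Rinse off any cells on the skin and view the larva at once under fluorescence.
6. Score a success when labelled cells lie within the body cavity. For each miss, record whether the cells went into the gut or muscle, leaked out, or never left the needle.
7. Euthanise the larva by the approved method.
8. Divide the successes by the number of larvae injected, and report this as the delivery rate.

Use the misses to guide corrections. Cells in the gut call for a shallower entry, and cells in muscle call for repositioning the tip. If the suspension leaks back, withdraw more slowly, and if nothing comes out, clear or replace the needle. Continue with the day-6 larvae until the trainee places the cells in the cavity consistently.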